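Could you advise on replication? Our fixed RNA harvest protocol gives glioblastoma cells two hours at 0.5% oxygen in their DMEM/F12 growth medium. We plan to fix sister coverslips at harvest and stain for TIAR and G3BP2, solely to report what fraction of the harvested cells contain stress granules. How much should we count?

You'll be stressing cells in their everyday medium, whose ingredients can hold a response down. DMEM/F12 contains about 0.5 mM pyruvate, which can prevent hypoxic granules, so a low count would mislead anyone asking whether these cells are able to make them.

You, however, are asking what the cells contain when harvested under this very protocol. Any suppression affects the coverslips and the harvested dishes alike, and even zero would be a true answer.

Keep the medium as it is, and report its pyruvate content. Fix immediately, and score at least 100 cells over about ten fields per condition, in triplicate. Count cytoplasmic foci carrying both markers, and give the percentage of positive cells and the granules per positive cell.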